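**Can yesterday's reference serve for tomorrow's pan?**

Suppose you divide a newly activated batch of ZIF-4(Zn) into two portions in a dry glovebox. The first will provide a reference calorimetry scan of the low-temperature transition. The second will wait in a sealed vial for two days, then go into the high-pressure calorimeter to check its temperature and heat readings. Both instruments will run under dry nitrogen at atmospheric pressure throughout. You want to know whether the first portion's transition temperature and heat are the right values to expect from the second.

Yes, the reference applies.

A fresh-powder reference stops applying when ZIF-4(Zn) goes through calorimetry under nitrogen at around 1 kbar. The recovered powder transforms about 50 K higher, with roughly a tenth of the entropy change per total mass, and prolonged runs turn much of it into a dense polymorph. Such powder needs its own ambient scan and diffraction pattern.

Here, although one instrument is built for high pressure, both portions stay at one atmosphere. They share a batch and an activation, and neither has a high-pressure history. Make the comparison in the ordinary way.

1. Weigh and load both portions dry, so that adsorbed moisture affects neither the mass nor the transition.
2. Record an empty-cell baseline in each instrument, using the gas conditions planned for the sample.
3. Cool and heat through the whole transition, leaving enough baseline on either side. Match the temperature limits and scan rates as closely as the instruments allow.
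4. Compare heating with heating and cooling with cooling, since the transition shows hysteresis. Use the same definition of transition temperature for both records.
5. Subtract the baseline, integrate the heat flow over time and divide by the weighed mass to obtain the heat q. If you also want the entropy change per total mass, calculate ΔS = q/T, with the transition temperature in kelvin.
6. Repeat the scans to estimate the scatter. If the instruments disagree by more than their combined uncertainty, check the weighing, thermal contact and integration limits, then verify each calibration with a certified standard.

You do not need a correction for active mass, since any material that fails to transform is common to both portions. Use the first portion's scan as the reference and run the instrument check as planned.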